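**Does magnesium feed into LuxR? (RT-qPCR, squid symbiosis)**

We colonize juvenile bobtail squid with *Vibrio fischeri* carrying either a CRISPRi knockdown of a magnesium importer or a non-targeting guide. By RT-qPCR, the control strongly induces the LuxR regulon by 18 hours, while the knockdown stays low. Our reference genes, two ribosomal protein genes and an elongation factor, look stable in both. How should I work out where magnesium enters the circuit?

**Best answer**

The natural first move is to dissect the lux promoter, but your knockdown may have stopped inducing genes altogether. A quiescent cell misses whatever the control switches on. Stable reference genes cannot rule that out, because normalized qPCR compares stocks of RNA without measuring synthesis.

Put an anhydrotetracycline-inducible GFP in both strains, making sure that inducer does not also control your CRISPRi, and verify it in culture. Pulse some squid soon after colonization and others at 18 hours, with vehicle groups for each. Use the shortest pulse that clearly lights up the control strain. The early group establishes that delivery and reporter both work in the knockdown inside the animal.

For each squid, divide the bacteria brighter than the vehicle threshold by all bacteria, counted with a separate label. Plate matched animals too, since dead cells are also dark.

If live knockdown cells respond early but not at 18 hours, while controls still do, they are quiescent. If they keep responding, go after LuxR or local conditions. If the controls stay dark, the assay tells you nothing.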